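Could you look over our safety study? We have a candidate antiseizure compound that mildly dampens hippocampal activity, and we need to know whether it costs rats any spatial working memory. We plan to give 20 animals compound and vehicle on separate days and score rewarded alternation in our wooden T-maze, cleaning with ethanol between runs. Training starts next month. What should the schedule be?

Build in a second condition now, in which the maze turns unpredictably between sample and choice. A mildly impaired rat may alternate by recognizing wood grain or a rough joint, which ethanol leaves intact, and your compound would look harmless. Turning the maze makes all such cues unreliable together.

You will need four matching arms on a pivot, because turning your T would move the start. Schedule about twelve ordinary eight-trial sessions, then at least four undosed sessions with turning, so that novelty does not confound the test.

Always release from the room's south side with north closed. After the forced run, lift the rat, turn the maze 90° or 180°, reset the barrier, and bait only the side of the room it has not just visited. Balance angle, direction, and sample side, with no value occurring three times running. Aim for a 10-second gap and identical handling in both conditions.

Counterbalance dosing and task order, estimate the compound's effect in each task, and test the drug-by-task interaction. I am extrapolating from limited chemogenetic work, so check that vehicle accuracy stays comfortably above 50%, and compare running times for sedation.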